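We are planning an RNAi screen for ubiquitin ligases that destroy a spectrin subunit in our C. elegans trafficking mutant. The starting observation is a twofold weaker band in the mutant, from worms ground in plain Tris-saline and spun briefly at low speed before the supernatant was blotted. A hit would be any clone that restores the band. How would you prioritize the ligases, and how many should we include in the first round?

Hold the screen until you know that total spectrin falls. Without detergent, even a slow spin can pellet more spectrin in one genotype, enough to mimic a twofold loss.

Boil whole worms in SDS sample buffer and blot them uncleared. Also repeat your usual preparation, resuspend each pellet to its supernatant's volume, and load equal volumes. From the pellet (P) and supernatant (S) signals, compare P/(P + S) between strains.

If that share rises while the total holds, investigate redistribution. Prioritize ligases only if the total drops, and score hits in uncleared lysate.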